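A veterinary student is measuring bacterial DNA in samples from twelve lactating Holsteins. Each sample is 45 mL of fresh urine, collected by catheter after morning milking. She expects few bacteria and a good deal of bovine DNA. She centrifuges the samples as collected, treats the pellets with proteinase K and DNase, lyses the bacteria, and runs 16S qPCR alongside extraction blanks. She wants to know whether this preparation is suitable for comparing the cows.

**1. When does centrifuging an untreated sample from a cow cause a casein problem?**

It happens with raw milk, whose casein comes down with the bacteria in a clotted mass. If proteinase K/DNase host depletion follows, briefly treating that mass with EDTA leaves roughly a quarter to a third of the signal obtained by bringing the milk to 30 mM EDTA beforehand. That estimate has a narrow basis, and interference with proteinase K is only the likely explanation.

**2. Does the student need to change her first step for that reason?**

She does not, because her samples are urine. They share milk's scarcity of bacteria and its unwanted host DNA, but they contain no casein, so there is no casein clot for EDTA to prevent.

**3. How should she proceed?**

She should spin the samples directly, as planned, keeping volumes and handling the same for every cow. The ordinary controls still apply. She should confirm that samples amplify earlier than the blanks and dilute some templates to look for inhibition before comparing animals.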